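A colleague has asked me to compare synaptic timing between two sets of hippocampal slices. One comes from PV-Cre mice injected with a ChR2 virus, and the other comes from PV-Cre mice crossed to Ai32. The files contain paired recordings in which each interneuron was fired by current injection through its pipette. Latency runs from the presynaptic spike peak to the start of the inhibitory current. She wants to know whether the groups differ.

With flashes, I would expect the reporter group might lag while keeping similarly low jitter, because weaker expression can delay the spike by a steady amount. But these spikes were driven through a pipette, and the clock starts at their peak. The time ChR2 takes to reach threshold never enters the measurement. I'll calculate each pair's mean latency and standard deviation from single sweeps and compare the groups directly with Mann–Whitney tests. I expect no built-in offset, and I'll investigate any difference as a possible change in the connection.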